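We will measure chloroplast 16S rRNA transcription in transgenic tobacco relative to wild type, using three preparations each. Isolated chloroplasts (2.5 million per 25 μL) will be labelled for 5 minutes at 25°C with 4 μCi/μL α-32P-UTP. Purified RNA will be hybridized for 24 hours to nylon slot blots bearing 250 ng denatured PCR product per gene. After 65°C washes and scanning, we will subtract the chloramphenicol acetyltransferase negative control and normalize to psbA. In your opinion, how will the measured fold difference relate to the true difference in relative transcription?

Run-on labelling extends transcripts already in progress, so five minutes of incorporation reflects polymerase activity on each gene. The blot preserves that information provided the membrane DNA does not fill up, which would compress the strong 16S signal.

A 250 ng slot holds roughly 0.4 to 0.8 pmol of a 500 to 1,000 bp product. Allowing about a hundred genomes per chloroplast and several polymerases per gene, the reaction yields only femtomoles of labelled 16S RNA, roughly a hundredfold below capacity. Unlabelled mature rRNA is far more plentiful and can occupy some sites, but with broadly similar ribosome content it reduces capture about equally in both genotypes, leaving signal proportional to label.

Probe length, uridine content and hybridization efficiency also cancel between genotypes. Subtracting the negative control removes nonspecific background, and dividing by psbA corrects for chloroplast input and RNA recovery.

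The measured fold difference should therefore approximate the true difference in 16S transcription relative to psbA, within the scatter of your three preparations.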